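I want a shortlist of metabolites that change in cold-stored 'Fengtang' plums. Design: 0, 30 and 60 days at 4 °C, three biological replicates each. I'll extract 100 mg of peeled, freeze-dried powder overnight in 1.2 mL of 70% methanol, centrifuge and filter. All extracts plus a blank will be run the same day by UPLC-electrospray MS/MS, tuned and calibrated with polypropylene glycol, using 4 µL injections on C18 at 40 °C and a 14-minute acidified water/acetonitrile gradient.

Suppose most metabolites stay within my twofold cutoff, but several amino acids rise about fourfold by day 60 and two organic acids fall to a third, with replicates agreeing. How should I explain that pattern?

The obvious reading is that cold storage changes a few metabolite pools selectively, with free amino acids accumulating and two organic acids being depleted. Because the material is freeze-dried, simple water loss from the fruit would not produce this.

Could instrument drift produce it instead, particularly if samples were injected in storage order? Nine extracts and a blank on a 14-minute gradient take roughly three hours, including re-equilibration. Over that time, response typically moves by a few percent to perhaps 20%, and retention times by seconds. The changes here are threefold and fourfold. A general gain or loss of sensitivity would also move most compounds together, whereas most stay within the cutoff and the responders go in opposite directions, with replicates agreeing. Drift is far too small to account for that.

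The biological reading therefore holds. Plums keep respiring slowly at 4 °C and use organic acids as substrates, which fits the decline, especially if the two are malate, citrate or related intermediates. The amino acid rise fits protein breakdown during senescence, together with altered synthesis or use under chilling stress. These are likely explanations, since pool sizes do not measure pathway rates. Shortlist the amino acids as about fourfold higher and the two acids as about two-thirds lower in flesh at day 60, on a dry-weight basis, and use day 30 to describe whether each change is early, gradual or late.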